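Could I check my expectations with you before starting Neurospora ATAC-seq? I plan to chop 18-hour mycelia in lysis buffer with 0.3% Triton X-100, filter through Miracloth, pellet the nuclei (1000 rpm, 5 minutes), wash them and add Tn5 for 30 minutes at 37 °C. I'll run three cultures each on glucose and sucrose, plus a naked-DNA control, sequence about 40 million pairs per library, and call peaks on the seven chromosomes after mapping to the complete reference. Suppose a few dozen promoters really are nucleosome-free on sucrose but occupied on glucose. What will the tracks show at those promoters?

You should see clear peaks at those promoters in all three sucrose tracks, with much lower signal at the same positions on glucose. Each will probably be a few hundred bases wide, just upstream of the transcription start site, and rich in fragments shorter than about 100 bp. Promoters that are open on both sugars should look similar throughout, and the naked DNA should be comparatively flat.

That follows from how Tn5 works. It inserts readily into exposed DNA and poorly into DNA wrapped around histones, so losing a nucleosome gives a local pile-up of insertions. Its sequence preferences are the same on both sugars, so they won't create the difference.

The thing I'd wonder about is mitochondrial DNA, since this is a crude preparation and that DNA has no nucleosomes to protect it. Could it take enough reads to hide your peaks? The Triton and the wash should remove some, and the gentle spin will leave most free mitochondria in the supernatant, although it will leave some nuclei there too. But suppose, pessimistically, that mitochondrial reads and duplicates took three quarters of a library. You would still have 10 million pairs over a genome of about 40 Mb, or roughly 75 fragments per 300 bp on average, with several times that at an open promoter. That is plenty for a switch between occupied and nucleosome-free. Because you're mapping to the complete reference, mitochondrial reads have their own place to align, and they drop out when you keep the seven chromosomes.

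So I'd go ahead as planned. Scale the tracks to nuclear reads, count fragments over a merged peak set, and compare the sugars using the triplicates. Most of your few dozen promoters should come out as significantly more accessible on sucrose, against a largely unchanged background.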